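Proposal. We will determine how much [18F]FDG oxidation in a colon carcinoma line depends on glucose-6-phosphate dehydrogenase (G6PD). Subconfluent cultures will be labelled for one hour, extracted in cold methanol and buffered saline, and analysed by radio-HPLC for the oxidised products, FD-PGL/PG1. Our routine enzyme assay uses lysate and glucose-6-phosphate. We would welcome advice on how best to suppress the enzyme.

Review. Suppression would be verified on one molecule in an extract, and its consequences measured on another in living cells. A compound that slows turnover of the first need not slow turnover of the second. It may also change how much substrate arrives, or how quickly product leaves.

This matters if you choose a drug. DHEA at 100 µM can remove most activity towards glucose-6-phosphate, yet increase cellular FD-PGL/PG1 and double or triple tracer uptake. The more specific G6PDi-1 can also raise both, for reasons that remain unsettled. With an apparently validated block and an undiminished peak, you would report that G6PD contributes nothing. Yet G6PD knockdown can remove roughly two thirds of that peak, while knockdown of hexose-6-phosphate dehydrogenase (H6PD) leaves it almost intact.

Your routine assay therefore cannot predict even which way a drug will move FDG metabolism. The evidence is limited and other laboratories' findings are mixed, so please establish the behaviour of your own line. Base the aim on separate G6PD and H6PD knockdowns, immunoblotting both proteins to choose the labelling time, probably near 72 hours. Test any inhibitor against FDG-6-phosphate as well as glucose-6-phosphate, in separate reactions with solvent controls, starting at 30 mM substrate and 0.6 mM NADP+. Attribute the peak to G6PD only if its knockdown lowers it.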